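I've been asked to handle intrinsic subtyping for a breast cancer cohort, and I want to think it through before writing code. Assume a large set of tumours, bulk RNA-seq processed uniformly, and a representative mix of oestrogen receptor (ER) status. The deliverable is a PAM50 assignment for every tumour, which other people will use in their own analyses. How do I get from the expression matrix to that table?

A PAM50 call comes from taking a tumour's log2 expression, subtracting a reference value for each gene, and finding the centroid with the highest Spearman correlation. Ordinarily the reference consists of medians from randomly chosen tumours, so each call inherits something from that choice. Where two centroids are almost level, another selection reverses their order. I should expect about 5% of assignments to differ between selections, even with hundreds of ER-matched tumours.

That means I need two passes. I'll start with medians from at least 100 tumours, 60% ER-positive and 40% ER-negative, and classify everybody. Then comes the part that matters: for each gene, I find its uncentred mean in each subtype over the entire cohort and take the plain average of those means. Normal-like stays out if there are few. Subtracting this from the original matrix and classifying afresh leaves only about 1–2% disagreement between runs.

My table will hold the second-pass assignments with close calls marked, and I'll file the reference for later samples quantified and normalised identically.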